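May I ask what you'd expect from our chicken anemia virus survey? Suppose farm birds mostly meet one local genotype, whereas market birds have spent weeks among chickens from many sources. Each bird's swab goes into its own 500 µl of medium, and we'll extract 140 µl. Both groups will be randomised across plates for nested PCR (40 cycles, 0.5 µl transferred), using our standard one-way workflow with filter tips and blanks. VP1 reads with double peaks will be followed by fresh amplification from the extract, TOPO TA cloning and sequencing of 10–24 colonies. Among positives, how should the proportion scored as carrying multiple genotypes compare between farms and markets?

I'd expect the proportion to be higher in the markets. A farm bird that mostly meets one genotype has little chance to acquire a second, whereas weeks among chickens from many sources give a market bird both the exposure and the time for another infection to become detectable.

What could undo that? Nested PCR is sensitive enough that stray product or DNA from a neighbouring sample could make a single infection look mixed. To manufacture a market excess, though, it would have to affect market samples preferentially, and to erase a real one it would have to be very common. Your swabs are kept separate, and randomising across plates gives both groups about the same exposure to carryover. The one-way workflow and filter tips should keep that rare, and the blanks should reveal a widespread problem.

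Then there's the confirmation step. You go back to the extract for a fresh amplification, so a stray amplicon in the first PCR would have to turn up again in an independent reaction. A trace that got into the extract itself would have to compete with the bird's own virus well enough to give double peaks and appear among 10–24 clones. That might happen in an occasional weak positive, but hardly often enough to drive the comparison.

So the expectation holds. Among positives, a larger share of market birds should score as carrying multiple genotypes, with farm birds mostly yielding just their local one.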